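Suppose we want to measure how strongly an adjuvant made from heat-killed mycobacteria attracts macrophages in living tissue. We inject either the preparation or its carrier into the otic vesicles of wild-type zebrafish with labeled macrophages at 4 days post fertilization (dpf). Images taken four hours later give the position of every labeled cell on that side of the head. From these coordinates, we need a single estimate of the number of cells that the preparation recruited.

Let R be the number of macrophages recruited and f the fraction that enter the vesicle. After background subtraction, the interior holds fR cells and the neighboring tissue holds (1 − f)R.

An interior count therefore reflects entry as well as attraction. With live Mycobacterium marinum, it serves well at 3 dpf. At 4 dpf, f falls and cells build up outside, so fR can be small even when R is large. Adding the compartments removes the unknown fraction, since fR + (1 − f)R = R.

The outer compartment should extend as far as the excess cells do. Plot density against distance from the wall in pilot larvae given adjuvant or carrier, and fix the band's edge where the curves join. Both compartments also contain resident and wound-attracted cells, which the carrier group estimates. This gives the formula:

R = mean(inside + band) with adjuvant − mean(inside + band) with carrier.

No standard correction factor can replace the band, because the evidence is qualitative and f is unmeasured. Killed material may also behave differently, so record both counts, film a few larvae over hours one to five, and test nearby band widths.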